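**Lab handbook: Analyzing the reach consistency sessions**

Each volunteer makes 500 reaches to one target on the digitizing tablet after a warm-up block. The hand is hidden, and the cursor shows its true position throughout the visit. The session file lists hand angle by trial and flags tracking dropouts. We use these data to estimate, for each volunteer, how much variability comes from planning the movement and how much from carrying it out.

The standard analysis holds planning and execution variances constant, which can overstate execution noise when a perturbation drives the fast learning state far from zero, since that state's noise appears to grow with its size. Our cursor always shows the true position, so the fast state stays small. Use the standard analysis.

1. Express hand angle y relative to the target, so that zero means no error.
2. Fit the usual state-space model, in which y is the planned angle plus execution noise, and the plan is updated through retention, error correction and planning noise. Keep both variances fixed, because there is no adaptation phase to swell them.
3. Maximize the Kalman-filter likelihood for each volunteer, keeping trials in order. Order separates the sources, because planning noise persists while execution noise provokes an opposite correction.
4. Set the filter gain to zero at dropouts, because they supply no measurement.
5. Simulate the fitted model and compare its variance and lag-one autocovariance with the data, as a routine check of fit.
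6. Report both variances. One pair per volunteer is appropriate for these steady conditions.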